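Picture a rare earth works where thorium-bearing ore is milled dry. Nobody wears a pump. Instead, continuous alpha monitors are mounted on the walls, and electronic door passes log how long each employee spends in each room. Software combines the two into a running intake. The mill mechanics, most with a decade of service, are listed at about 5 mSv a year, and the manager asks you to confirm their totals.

Check those mechanics by urine analysis or lung counting. A wall monitor, like any shared air estimate, can miss much of what someone inhales while bent over a dusty machine. Confirm that the expected thorium signal is detectable, take repeated measurements, and subtract the background in unexposed people. Divide by the ICRP slow-absorption prediction for 1 Bq/day over their employment, then compare that intake with the software's for the same period. Also verify coarse-dust collection, differences between mechanics and breathing rates. If a gap survives reasonable changes in model assumptions, investigate and reassess each person.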